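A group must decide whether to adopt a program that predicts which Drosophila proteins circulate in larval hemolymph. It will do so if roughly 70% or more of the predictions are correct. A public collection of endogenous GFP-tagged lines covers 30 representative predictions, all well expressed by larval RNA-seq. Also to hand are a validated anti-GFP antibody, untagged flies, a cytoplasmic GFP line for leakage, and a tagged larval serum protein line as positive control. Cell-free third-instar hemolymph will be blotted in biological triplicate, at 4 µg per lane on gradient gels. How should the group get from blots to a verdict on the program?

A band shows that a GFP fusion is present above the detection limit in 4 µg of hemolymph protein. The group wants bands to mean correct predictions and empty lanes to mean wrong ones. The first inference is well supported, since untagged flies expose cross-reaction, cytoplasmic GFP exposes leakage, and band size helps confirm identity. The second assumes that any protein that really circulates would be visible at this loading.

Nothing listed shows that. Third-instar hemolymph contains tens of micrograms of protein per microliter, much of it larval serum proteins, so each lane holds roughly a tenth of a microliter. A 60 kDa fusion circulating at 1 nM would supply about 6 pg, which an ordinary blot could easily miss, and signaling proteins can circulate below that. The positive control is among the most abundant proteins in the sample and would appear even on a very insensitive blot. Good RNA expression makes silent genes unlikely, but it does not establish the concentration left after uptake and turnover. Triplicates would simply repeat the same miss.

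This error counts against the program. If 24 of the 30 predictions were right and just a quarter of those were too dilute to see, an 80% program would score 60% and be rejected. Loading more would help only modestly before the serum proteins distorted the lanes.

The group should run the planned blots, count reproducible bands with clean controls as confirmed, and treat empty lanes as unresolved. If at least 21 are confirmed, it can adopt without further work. A lower count raises the question of how many lines would have scored if all 30 predictions were right. Dilution is only one way to lose a true protein. GFP may disturb its folding or secretion, or be removed during processing, and concentrating the sample cannot recover a tag that never reaches the hemolymph. These are risks of unknown size, and measuring them together requires proteins that are known to circulate and have been tagged in the same way.

Before any rejection, the group should therefore blot about ten such lines from the same collection, spanning a range of abundance, size and processing, with identical loading and scoring. Every control that stays blank must remain in the tally, since the fraction detected estimates sensitivity. If half appeared, for example, a 70% program would be expected to give only ten or eleven positives. The group should divide the candidates' detection rate by the panel's and carry the sampling error of both. It should adopt if the ratio is convincingly around 70% or higher, reject if it is clearly lower, and otherwise report that the blots cannot decide.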